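When does "no difference" mean that a test was too easy?

Variants of the fungus Trichoderma with improved enzyme secretion can resemble their parent as young germlings. They stand out after days of induction, probably because their altered machinery limits output only once secretion is heavy.

Cultured neurons tolerate fairly low glucose, making the amount seem unimportant. Add a glycolysis inhibitor at a fixed ratio to it, and low-glucose cultures die more, possibly from inadequate fuel flow. In both cases, a burden exposes the difference.

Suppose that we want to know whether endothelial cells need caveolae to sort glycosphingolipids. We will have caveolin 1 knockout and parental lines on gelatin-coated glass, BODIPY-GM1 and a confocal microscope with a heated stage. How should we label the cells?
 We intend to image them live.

Here the machinery is caveolar transport and the burden is lipid. Light labeling could make caveolae look dispensable, as it can in fibroblasts, where missorting emerges with sustained loading. Results vary between laboratories, and endothelium needs its own check.

1. Supply 5 µM albumin-complexed probe continuously for 3 hours at 37 °C.
2. Wash and chase for 1 hour, adding 20 nM LysoTracker Deep Red near the end.
3. Compare the fraction of probe in lysosomes.
4. Include 15-minute uptake controls, which should match.
5. Vary concentration and loading time separately before accepting a negative.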